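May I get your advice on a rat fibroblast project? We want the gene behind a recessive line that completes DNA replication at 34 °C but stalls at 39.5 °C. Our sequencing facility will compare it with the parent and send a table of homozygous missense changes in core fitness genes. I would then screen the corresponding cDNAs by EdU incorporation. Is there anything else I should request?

Yes, request the homozygous nonsense, frameshift and splice-site changes too, across all genes. The proposed table would omit a gene that has been destroyed and matters only at high temperature. We know this happens with DIAPH3 in mouse FM3A cancer cells, whose division defect is easy to overlook at 37 °C. Whether it happens in rat replication is an open question, so let rescue decide.

Remove parental variants and select genes with any role in replication or its control. Favor a partly functional allele where your own parent needs the gene at 34 °C, because a null could not have grown. Otherwise, treat the classes equally.

Run EdU assays at both temperatures with each cDNA and an empty vector, moving past constructs that express but fail. Follow rescue of a truncated gene with a blot of both lines at 34 °C, using an antibody upstream of the defect. Then make a parental knockout at that temperature and check for heat sensitivity that cDNA reverses. Send the facility the broader request before they filter anything.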